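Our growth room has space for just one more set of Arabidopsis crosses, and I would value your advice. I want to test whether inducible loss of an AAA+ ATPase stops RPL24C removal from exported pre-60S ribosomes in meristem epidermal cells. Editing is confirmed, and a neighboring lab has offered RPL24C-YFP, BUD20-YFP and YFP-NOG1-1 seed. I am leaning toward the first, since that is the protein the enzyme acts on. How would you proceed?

Give the space to YFP-NOG1-1. A dark starting cytosol matters more here than being the enzyme's substrate.

RPL24C-YFP already fills the cytosol of healthy meristem cells. When removal fails, that fluorescence goes down even though RPL24C builds up on 60S particles, which is possible because free protein contributes to the image too. The rise familiar from yeast and human cells would never appear. NOG1-1 is normally nucleolar and is expected to come off only after RPL24C, so a block produces new cytosolic signal. BUD20-YFP responds as well, but the support for it is merely qualitative.

I would work in this order.

1. Germinate a little of the donated seed and confirm that nucleoli stand out against faint cytosol. Switch reporters if they do not.
2. Expose a few seedlings to leptomycin B at 10 µg/mL to check for the nuclear retention expected of a shuttling protein.
3. Make the cross and recheck the baseline in uninduced offspring.
4. Induce, wait roughly three days, and image the epidermis alongside controls without altering the settings. If your ATPase carries another fluorescent color, use its disappearance to pick out knockout cells.
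5. Outline the cytosol, take its mean intensity and subtract background. Call a response when this value climbs beyond the variation among control roots. The supporting imaging is too slight to supply a universal threshold.
6. If you also calculate (cytosol − background)/(nucleus − background), read it beside the cytosolic value, since it can climb through nuclear loss alone.
7. Collect control callus and callus induced for six days. Purify cytosolic 60S fractions through sucrose gradients and normalize their mass spectrometry intensities to total signal. A block should enrich RPL24C along with NOG1-1 and BUD20.

Budget for the gradients now. The plant release order is an inference from yeast, and the reporter alone cannot exclude trouble at another maturation step.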